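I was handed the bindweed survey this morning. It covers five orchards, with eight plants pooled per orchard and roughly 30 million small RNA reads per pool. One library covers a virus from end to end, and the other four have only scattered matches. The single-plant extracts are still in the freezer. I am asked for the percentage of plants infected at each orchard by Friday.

My first thought is that an eighth of the big signal would be unmissable, making the rest zeros. But that assumes equal yield per infected plant. With less virus or weaker silencing, all eight could be infected and still give me only scattered matches. The good library can't tell me what I would detect in the others.

So I need those frozen extracts. I'll RT-PCR all five pools with controls, then go plant by plant through each positive one, whatever its reads showed. I'll give positives over number tested, with binomial intervals. Anything untested by Friday gets marked "undetermined."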